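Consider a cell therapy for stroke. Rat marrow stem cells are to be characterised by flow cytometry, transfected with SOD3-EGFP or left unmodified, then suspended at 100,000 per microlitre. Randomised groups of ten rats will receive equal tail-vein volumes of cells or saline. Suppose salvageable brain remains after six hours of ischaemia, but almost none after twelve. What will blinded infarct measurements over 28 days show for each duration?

Let's travel with one of these cells. It is lifted from its dish and packed at 100 million per millilitre, where it shares little oxygen with many neighbours and starts to settle and stick. A long, warm wait could leave us injecting dying clumps that embolise. To erase the treatment effect, though, we would have to lose much of the dose, which is unlikely if the cells are held briefly and cool, gently dispersed and injected slowly.

Seconds after entering the tail vein, our cell meets the lung capillaries and probably lodges there. Few cells reach the brain, and most are cleared within days. That would defeat a therapy that needed them to replace neurons, but marrow cells act largely through secreted factors and effects on inflammation, and SOD3 is itself secreted. Lung trapping probably limits the benefit, particularly the extra benefit from SOD3, without abolishing it. Nor must the cell or its transgene last 28 days, because tissue saved in the first days remains visible later.

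Now we look at the brain receiving that help, assuming treatment at about the time of reperfusion. After six hours, some neurons are still alive but face superoxide and inflammation as blood returns, so there is something to protect. After twelve hours, almost all the threatened tissue is already lost, and removing superoxide cannot revive it.

After six hours of ischaemia, then, we expect the largest infarcts with saline, somewhat smaller ones with unmodified cells and probably the smallest with SOD3 cells. The differences should develop over the first days to weeks and persist to day 28, although neighbouring groups may overlap. After twelve hours, we expect larger infarcts with little or no difference among the three groups. Apparent lesion volume may fall in every group as swelling resolves and dead tissue is cleared, so we judge benefit against saline on the same day.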